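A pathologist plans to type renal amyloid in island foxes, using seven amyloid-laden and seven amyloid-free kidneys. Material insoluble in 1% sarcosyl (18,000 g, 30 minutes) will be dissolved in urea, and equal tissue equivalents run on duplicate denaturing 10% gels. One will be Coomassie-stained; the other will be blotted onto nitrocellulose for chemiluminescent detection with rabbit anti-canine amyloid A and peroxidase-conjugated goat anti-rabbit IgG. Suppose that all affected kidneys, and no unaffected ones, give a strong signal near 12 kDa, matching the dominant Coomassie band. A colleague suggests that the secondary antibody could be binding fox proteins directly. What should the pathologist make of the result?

I first ask what the secondary could bind in these pellets. Fox immunoglobulin is the obvious candidate, but its reduced chains run near 50 and 25 kDa, and intact IgG near 150 kDa. A light-chain fragment could reach 12 kDa, although it would need to dominate all seven affected kidneys and cross-react strongly with anti-rabbit IgG after denaturation. That seems far less likely than an anti-canine antibody recognising fox amyloid A at its expected size.

Could sheer abundance make the band sticky? A dominant Coomassie band holds roughly a microgram or more, while chemiluminescence detects nanograms or less, so weak binding could register, and the unaffected kidneys would not control for it. Still, I would expect a faint signal on a blocked membrane, whereas specific binding to that much antigen should be strong within seconds.

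I also wonder about resolution. A 10% Tris-glycine gel compresses proteins below roughly 15 to 20 kDa near the dye front, whereas Bis-Tris with MES, or Tricine, resolves them. If the 10 and 15 kDa markers separate, the size estimate holds. Otherwise the size and band match are less precise, but the disease-specific immunoreactivity remains.

I would read this as strong evidence that the deposits are AA amyloid, given the insolubility, size, antibody recognition and complete separation of affected from unaffected kidneys. A strip incubated without primary antibody would cheaply answer the colleague, and I expect it to be blank at 12 kDa.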